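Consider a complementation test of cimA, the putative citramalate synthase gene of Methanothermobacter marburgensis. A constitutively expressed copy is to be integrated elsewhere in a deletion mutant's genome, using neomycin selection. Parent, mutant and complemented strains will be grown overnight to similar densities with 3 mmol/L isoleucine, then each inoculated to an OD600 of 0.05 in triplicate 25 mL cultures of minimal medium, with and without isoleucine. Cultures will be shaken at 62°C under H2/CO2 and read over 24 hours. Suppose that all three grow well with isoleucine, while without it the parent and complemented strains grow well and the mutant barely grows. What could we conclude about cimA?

We could conclude that cimA is needed for normal growth without isoleucine under these conditions, and that its loss causes the mutant's defect. This strongly supports a role in isoleucine biosynthesis, as expected for a citramalate synthase.

The mutant grows well when given isoleucine, so the deletion has left it generally healthy but short of that amino acid. Returning cimA at a different site restores growth without the supplement. If the defect came from disturbed expression of neighbouring genes, or from an unrelated mutation acquired during construction, a distant copy of cimA would not be expected to repair it.

Could isoleucine carried over from the precultures be feeding the complemented strain? If the precultures reached an OD600 of roughly 0.5 to 1 and were not washed, the ten- to twentyfold dilution would bring in at most about 0.15 to 0.3 mmol/L, which in principle could support growth. However, the mutant comes from the same medium at a similar density and receives the same inoculum, so it gets essentially the same carryover. It barely grows, which shows that whatever isoleucine actually comes across is insufficient to give good growth. Carryover may account for the mutant's slight increase in density, but it cannot explain why the complemented strain grows so much better.

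The result also fits the proposed chemistry. Citramalate synthase condenses pyruvate with acetyl-CoA, beginning a route to 2-oxobutanoate, the precursor of isoleucine. The mutant's poor growth indicates that no other route supplies enough of this precursor over the 24 hours. Growth curves establish the gene's physiological role, while the precise reaction remains an inference from that role and its sequence. The complementation has succeeded, and the isoleucine requirement can be assigned to the loss of cimA.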